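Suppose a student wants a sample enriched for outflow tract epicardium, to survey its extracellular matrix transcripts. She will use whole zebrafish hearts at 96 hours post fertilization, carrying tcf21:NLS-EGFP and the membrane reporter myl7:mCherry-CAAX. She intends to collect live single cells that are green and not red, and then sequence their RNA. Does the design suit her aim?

Some epicardial cells on the larval zebrafish ventricle show weak signal from a membrane-bound myocardial reporter, both under the microscope and in the sorter.

**1. When does that make a green-only gate a poor choice?**

It does so when the question concerns the ventricle. Rejecting double positives removes part of the ventricular epicardium and probably raises the share of outflow tract cells. Someone studying the ventricle should locate the double positives by imaging, keep them if they are ventricular epicardium, and check the sample for myocardial contamination.

**2. Which fact decides this student's case, and does the source of the red signal matter?**

She wants the outflow tract. The epicardial cells that her gate rejects are ventricular, so losing them serves her purpose. Their signal might come from weak expression of the myocardial transgene, or from adjacent muscle membrane that stays with them. The cause is unsettled, but neither explanation makes them cells she needs. Admitting them would dilute her target and, if membrane is responsible, could add muscle RNA.

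**3. How should she carry out the sort and describe the sample?**

She should look at intact hearts confocally at the sorting stage, to confirm that the overlap is ventricular in her fish. Next she sets gates with non-fluorescent and single-colour hearts, inspects the red channel among live green singlets, and collects those without red. Red-only cells provide a cardiomyocyte comparison. Checking postnb, wt1a and aldh1a2 against ttn.2 and myh7 in the two fractions will expose gross contamination, though nothing subtler.

She should describe the product as probably enriched for outflow tract epicardium. The degree of enrichment is unknown, and ventricular cells without detectable red probably remain. With that description, she should go ahead with her strict gate as planned.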